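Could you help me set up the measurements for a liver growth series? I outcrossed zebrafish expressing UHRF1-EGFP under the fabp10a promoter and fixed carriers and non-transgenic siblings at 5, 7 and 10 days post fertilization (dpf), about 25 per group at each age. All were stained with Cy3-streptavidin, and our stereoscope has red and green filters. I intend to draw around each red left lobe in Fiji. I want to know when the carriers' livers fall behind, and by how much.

The red signal arises because streptavidin binds endogenous biotin in hepatocytes, so it depends on their condition. Livers overexpressing UHRF1 stain at 5 dpf but lose staining by 7 dpf, although EGFP still shows the organ and siblings stain normally. Loss of hepatocyte functions is the likely, unproven cause. Red outlines would exaggerate your deficit, and discarding unstained fish could remove every older carrier.

Plan to trace carriers by EGFP and siblings by Cy3, after checking that the labels agree.

1. Use the same preparation throughout. Fix overnight in 4% paraformaldehyde, dehydrate into methanol, hold overnight at 4°C and rehydrate. Block for 90 minutes in 3% BSA, then stain overnight at 4°C in 1:500 Cy3-streptavidin.
2. Avoid peroxide bleaching and confirm that EGFP survived processing. If it faded, stain with anti-GFP.
3. Photograph left sides in both channels at all three ages. Look for green liver lacking red signal. Bright siblings from the same batch argue against failed staining.
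4. In 5 dpf carriers, outline each left lobe independently in each channel, leaving out gut and yolk. Calculate d = ln(EGFP area / Cy3 area) per fish.
5. Calculate exp(mean d), the ratio between labels, and exponentiate the confidence limits of mean d. This interval should stay close to one relative to the deficit you want to detect. Also check that d shows no trend with lobe size.
6. If both checks pass, use green outlines for carriers and red outlines for siblings at every age. Otherwise, cross an independent liver reporter into both groups or measure histological sections.

Support for this substitution is limited to one model at 5 dpf, and later agreement is assumed. Examine some older livers anatomically, because EGFP can miss tissue that has silenced the transgene or dedifferentiated. Report projected left-lobe area, name each group's label, and present staining loss as its own phenotype.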